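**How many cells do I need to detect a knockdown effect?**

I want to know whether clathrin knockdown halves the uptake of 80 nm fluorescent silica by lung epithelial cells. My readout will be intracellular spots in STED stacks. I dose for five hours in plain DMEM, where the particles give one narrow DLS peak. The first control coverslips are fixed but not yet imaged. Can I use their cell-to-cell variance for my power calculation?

**Best answer:** Those coverslips may yield no usable variance. Without serum, silica can gather into micrometre-sized clumps on cells, even when DLS looks excellent. Clumps saturate STED detectors and defeat segmentation, while dimming the excitation loses single particles. Redo the pilot with particles freshly diluted to about 9 × 10¹⁰ per mL in DMEM with 10% fetal bovine serum. Inspect both control and knockdown cells for discrete spots, lowering the dose if clumps remain. Then estimate the variance from those counts. Your conclusion will apply to uptake with serum.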